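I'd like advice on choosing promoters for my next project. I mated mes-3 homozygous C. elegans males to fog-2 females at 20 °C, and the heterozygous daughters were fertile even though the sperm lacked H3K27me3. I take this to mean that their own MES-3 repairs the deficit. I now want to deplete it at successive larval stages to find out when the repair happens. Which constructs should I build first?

Hold off on constructs, because your cross has not demonstrated zygotic repair. The sterility reportedly appears only with mes-3/+; fem-2(ts) mothers, and then even heterozygous daughters are mostly sterile.

Raise such mothers at 24 °C, mate them to homozygous or control heterozygous males, and rear offspring at 15 °C, repeating your design alongside. Once unmarked sperm give high sterility, change maternal mes-3 dosage, feminizing mutation and rearing temperature individually, keeping the mothers' temperature history constant. The background requirement is thinly documented, so let those comparisons decide whether the project proceeds.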